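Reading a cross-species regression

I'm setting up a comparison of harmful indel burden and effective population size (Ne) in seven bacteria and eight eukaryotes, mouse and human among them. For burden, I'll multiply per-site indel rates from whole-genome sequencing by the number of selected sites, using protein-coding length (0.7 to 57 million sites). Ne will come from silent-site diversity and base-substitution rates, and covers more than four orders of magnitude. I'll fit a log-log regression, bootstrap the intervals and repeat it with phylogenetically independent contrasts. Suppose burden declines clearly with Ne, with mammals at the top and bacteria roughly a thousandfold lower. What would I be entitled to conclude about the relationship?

A misleading slope could survive both bootstrapping and independent contrasts if it arose from how the variables were constructed. One candidate is the omission of selected noncoding sites. To erase the trend, that omission would have to understate bacterial burden roughly a thousand times more than mammalian burden. Bacterial genomes are mostly coding, whereas mammals have several times more constrained sequence than coding sequence. Correcting it would therefore steepen the decline.

Another candidate is coupling between the axes. Ne is obtained by dividing diversity by the substitution rate, so an error inflating both mutation rates, such as undercounted generations, raises burden while lowering Ne. Such errors are plausibly a few-fold, however, and could bias the slope without generating a pattern spanning three to four orders of magnitude.

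Finally, burden includes target size. Coding length varies about eightyfold, so it could supply much of the thousandfold difference, leaving roughly twelvefold for per-site rate if the extremes coincide. That is a legitimate part of burden, but a claim about per-site fidelity needs its own regression.

Provided the contrasts agree, the supported conclusion is that coding indel input per generation, a proxy for harmful burden, declines with Ne across these species. This is consistent with the drift-barrier hypothesis, under which larger populations select more effectively for low mutation rates. It does not establish causation or a universal exponent, since generation time and germline divisions also covary with Ne.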